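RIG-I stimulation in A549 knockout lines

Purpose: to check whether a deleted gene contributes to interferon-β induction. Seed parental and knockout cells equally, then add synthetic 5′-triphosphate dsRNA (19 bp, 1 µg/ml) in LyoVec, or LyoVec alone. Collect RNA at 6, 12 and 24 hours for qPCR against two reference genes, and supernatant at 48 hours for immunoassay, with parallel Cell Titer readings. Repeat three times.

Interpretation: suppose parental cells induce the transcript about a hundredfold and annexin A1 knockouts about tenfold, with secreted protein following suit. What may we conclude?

My first question is whether this response really comes through RIG-I. A 19-bp duplex with a 5′-triphosphate suits that receptor, but is too short to activate MDA5, TLR3 or PKR efficiently, and A549 cells have little TLR7 or TLR8 activity. Other sensors are therefore unlikely to supply much of a hundredfold induction, and LyoVec alone covers the carrier.

Could toxicity explain the gap? This is an ordinary dose, and although losing cells would lower secreted protein, it wouldn't readily cut reference-normalized transcript tenfold. That would take severe, early damage confined to the knockouts, which should be obvious in the Cell Titer readings. Nothing described suggests it.

I also wonder about a quirk of the edited cells. That matters most if only one clone is used, and agreement between independent lines or rescue with annexin A1 would secure the attribution.

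With comparable viability, I would conclude that annexin A1 contributes substantially to RIG-I-driven interferon-β induction in A549 cells. Its loss reduces transcript induction about tenfold, with secretion falling too. The remaining response shows that it isn't absolutely required, and these measurements don't identify the step at which it acts.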